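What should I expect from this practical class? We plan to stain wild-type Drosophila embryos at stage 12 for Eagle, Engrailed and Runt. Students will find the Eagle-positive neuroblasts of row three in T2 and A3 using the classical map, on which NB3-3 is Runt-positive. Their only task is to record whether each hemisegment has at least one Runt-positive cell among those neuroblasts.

Expect a yes in both segments, though it is worth seeing why. A marker and a map address can select different cells in different regions, which misleads whenever those cells differ in the property being scored.

Such a substitution can happen here. The thorax has five Eagle-positive neuroblasts per hemisegment to the abdomen's four. Its extra, Msh-positive cell sits at the expected NB3-3 position, with the real, Msh-negative NB3-3 just lateral to it.

But Runt does not distinguish those neighbours, and your students only need one positive cell. Whichever they look at, their answer will be the same. Run the three stains as planned, and have them record presence or absence.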